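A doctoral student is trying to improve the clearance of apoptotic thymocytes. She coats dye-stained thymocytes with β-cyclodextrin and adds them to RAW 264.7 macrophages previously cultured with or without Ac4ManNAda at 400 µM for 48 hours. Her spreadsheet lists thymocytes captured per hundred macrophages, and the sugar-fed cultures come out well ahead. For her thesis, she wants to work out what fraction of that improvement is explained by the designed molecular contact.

Each count depends on both the macrophage's state and the target's surface, and her labeling changes the state. With no cyclodextrin present, it increases CD11b and pushes CD86 and F-actin about as far as lipopolysaccharide (LPS) does. The whole improvement therefore cannot be credited to the contact.

Let U be the capture of uncoated thymocytes by unlabeled macrophages. Let L be their capture by labeled macrophages, and let C be the capture of coated thymocytes by that same labeled batch. Adding and subtracting L gives:

C − U = (C − L) + (L − U)

The first bracket holds the macrophages constant and estimates recognition. The second involves no cyclodextrin and estimates activation. The fraction she wants is thus (C − L) / (C − U), and L is the crucial missing measurement.

1. Verify labeling and plate equal numbers of living macrophages, since this dose slows growth.
2. Measure U, L and C side by side, and calculate both brackets for each independent preparation. Keep unlabeled macrophages with coated targets to check that coating alone changes little.
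3. Offer labeled macrophages coated targets preblocked with amantadine. Capture should fall toward L, though a reversible blocker may not get it all the way.
4. Take the reagent apart in cyclodextrin-free cultures. Beside vehicle and Ac4ManNAda, use amantadine and adamantanecarboxylic acid at up to 800 µM for the tag, 2 mM ManNAc for the sugar, and 400 µM Ac4ManNAc for acetylation. Add an LPS reference of 100 ng/mL for 24 hours.
5. Read CD11b, CD86 and phalloidin by flow cytometry as ratios to vehicle. Partial responses to soluble adamantanes, with none to the control sugars, point to the cage.
6. Measure nitrite before calling the cells M1. Labeling should induce none, despite the other changes.

Support is limited to this cell line and leaves acetylation and endotoxin effects open, so she should also test her reagent for endotoxin.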